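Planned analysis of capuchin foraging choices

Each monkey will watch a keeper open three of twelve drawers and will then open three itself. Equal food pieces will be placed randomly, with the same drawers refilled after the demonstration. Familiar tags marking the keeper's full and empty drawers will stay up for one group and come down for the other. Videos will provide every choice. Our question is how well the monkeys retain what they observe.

Comparing average food earned is the natural first move, but it confuses forgetting with changed strategy. When demonstrations are hidden, some adult humans repeat them exactly, failures included, despite practice and understanding. Whether capuchins do is uncertain, so we will check each animal.

Excluding all-food demonstrations, we will identify monkeys choosing precisely the keeper's drawers on half or more of their trials. We will compare their frequency between groups and describe the food gap both including and omitting them. A gap confined to these animals will not be attributed to forgotten locations.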